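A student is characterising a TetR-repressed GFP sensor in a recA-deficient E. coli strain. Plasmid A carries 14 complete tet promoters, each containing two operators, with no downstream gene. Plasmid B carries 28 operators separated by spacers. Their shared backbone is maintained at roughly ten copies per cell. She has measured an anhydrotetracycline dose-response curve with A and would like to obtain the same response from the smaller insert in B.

**Question 1. How many decoy sites does each plasmid supply, and should the curves match?**

Sites per cell equal repeats × operators per repeat × copy number. A supplies 14 × 2 × 10 = 280, and B supplies 28 × 1 × 10 = 280. Nevertheless, B should remove more TetR from circulation, because bare operators are better decoys than operators within promoters. She should expect higher uninduced GFP, poorer fold induction and half-maximal output at less inducer. A promoter needs no gene to initiate transcription, and initiation might hinder TetR binding. That explanation remains unconfirmed, and spacing may also matter.

**Question 2. How can she find a compact array that behaves like A?**

She will probably need fewer than 28 operators, and must find the number experimentally because no general exchange rate exists. She should build bare arrays of, say, 8, 14, 20 and 28 operators, using varied 10–30 bp spacers, no sigma factor binding elements and a terminator at the end. Arrays of 4, 7, 10 and 14 promoters provide matched counts. The empty backbone serves as the zero-decoy control.

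She then titrates every strain, extending the doses downward, and fits f(I) = αk + kIⁿ/(Kⁿ + Iⁿ), where I is dose, αk is leak, k is amplitude, K is midpoint and n is steepness. Nearly flat curves receive no K. Finally, she plots K, leak and fold induction, (1 + α)/α, against site count for each architecture and picks the shortest bare array that acceptably reproduces A.

**Question 3. What should she check before relying on it?**

She should digest the plasmid after passaging, since repeats can be lost even without RecA, and measure single-cell fluorescence, since repressor decoys usually add noise. Her equivalence may change with TetR abundance, strain or backbone. Evidence beyond TetR is limited, so another regulator calls for testing both architectures afresh.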